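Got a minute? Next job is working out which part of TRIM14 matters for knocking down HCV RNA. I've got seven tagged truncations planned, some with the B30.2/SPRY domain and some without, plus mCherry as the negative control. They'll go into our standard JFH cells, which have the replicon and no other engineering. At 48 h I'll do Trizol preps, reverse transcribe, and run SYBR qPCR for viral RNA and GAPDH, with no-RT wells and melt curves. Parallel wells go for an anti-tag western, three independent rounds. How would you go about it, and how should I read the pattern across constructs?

Our qPCR counts replicon RNA from every cell in the well, transfected or not. If we reach 30% of cells and suppress RNA by 80% in those, the total falls only 24%, about 0.4 cycles. At 70% delivery, we get roughly 1.2 cycles. Poor delivery could therefore hide activity, so we check the mCherry-positive fraction first.

What else could give a drop? These cells retain their own TRIM14, and fragments with the coiled coil might pair with it, borrowing its SPRY domain or interfering with it. But overexpressed fragments should greatly outnumber the native protein, and pairing creates no extra SPRY domains, so this is unlikely to mimic strong suppression. We'd need knockout cells only to claim that a fragment acts entirely alone.

If no particular domain mattered, we'd see either mCherry-like values throughout or drops that track expression burden and worsening GAPDH Cts.

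So we go ahead, adding full-length TRIM14 as our benchmark, matching confluence, and calculating ΔΔCt against mCherry within each round. If SPRY-containing constructs lower RNA and comparably expressed constructs lacking it don't, SPRY is required. If SPRY alone works, it is sufficient in these cells, whereas activity only in longer fragments implicates a second region. An inactive construct with a faint western band tells us nothing.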